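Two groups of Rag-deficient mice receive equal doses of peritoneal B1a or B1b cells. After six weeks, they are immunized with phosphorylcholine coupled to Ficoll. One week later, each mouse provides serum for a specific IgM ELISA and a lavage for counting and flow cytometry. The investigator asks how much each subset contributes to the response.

The customary analysis compares group titers, perhaps per total B cell, but it assumes that the mice still carry only what was injected.

**Why might that assumption fail?**

B1a recipients can become mixed through loss of CD5 or overgrowth of stray B1b cells, while B1b recipients remain largely unchanged. Unequal subsets can then yield matching titers.

**What should the investigator calculate?**

She should define B1 cells independently of CD5 and then classify them as positive or negative. Each subset's frequency among live cells, multiplied by the live lavage yield, gives its number in that mouse. After inspecting composition by group, she should graph specific IgM against each number and examine Spearman correlations, both pooled and within groups.

**What would it mean if titers followed B1b numbers in both groups?**

It would suggest that CD5-negative cells drive the response, provided total B1 number predicts titers less well. It would not reveal their origin. This pattern has modest support and laboratories report conflicting results, so she must test it with her own antigen.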